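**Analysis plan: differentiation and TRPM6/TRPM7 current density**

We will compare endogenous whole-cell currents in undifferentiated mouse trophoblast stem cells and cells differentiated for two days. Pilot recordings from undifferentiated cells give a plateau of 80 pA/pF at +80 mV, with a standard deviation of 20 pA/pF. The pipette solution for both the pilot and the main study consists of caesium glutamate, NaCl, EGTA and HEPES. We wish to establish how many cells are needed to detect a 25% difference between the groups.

Native TRPM6/TRPM7 current is inhibited by pipette MgATP, with TRPM6 raising the IC50 only from about 1.5 to 3.2 mM. This matters when a nucleotide-free amplitude is used to plan recordings containing MgATP. Assuming the insensitivity reported for overexpressed channels would then overstate the current about threefold at 5 mM. Our solution contains no MgATP and is identical in the pilot and main study, so the pilot values apply directly.

**Expected amplitude.** We will plan on 80 pA/pF in undifferentiated cells. The difference of interest is 20 pA/pF, equal to one pilot standard deviation.

**Sample size.** For a two-sided significance level of 0.05 and 80% power, the number per group is approximately 16 × (standard deviation/difference)^2. This gives 16, which we round up to 17 to allow for the t distribution. The calculation assumes independent cells with similar variance in both groups, so it is a minimum. We will spread recordings across several independent cultures and add cells if culture-to-culture variation in the pilot warrants it.

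**Recording.** Both groups will be recorded in alternation on each day, using the same batches of bath and pipette solution. This also keeps the supplied free Mg2+, a separate inhibitor, equal between groups. Limits for seal quality and series resistance will be fixed beforehand.

**Measurement.** We will take outward current at +80 mV once it has fully developed, around 400 seconds after break-in, because external divalent cations keep inward current very small. Each value will be divided by that cell's capacitance.

**Identity.** Accepted currents must show outward rectification. Separate cells from each group will be dialysed with high Mg2+ to confirm suppression.

**Comparison.** We will estimate the difference in mean current density with a model that accounts for culture, and report its 95% confidence interval. The result will describe current under nucleotide-free conditions, and no amplitude correction will be applied.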